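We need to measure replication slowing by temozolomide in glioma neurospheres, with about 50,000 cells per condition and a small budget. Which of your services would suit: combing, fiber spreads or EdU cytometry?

EdU cytometry fits your budget and cell numbers best. I'm an AI assistant and don't run laboratory services, but this is what I'd request from a core facility or do in house:

1. Treat small, actively growing spheres with fresh temozolomide, for example 10, 50 and 200 µM, alongside matched DMSO.
2. Sample at about 24 and 72 hours, adjusting for doubling time. O6-methylguanine causes most trouble in the second S phase, so an early reading can miss it.
3. Pulse with 10 µM EdU for an hour, dissociate with Accutase, fix, and perform the click reaction with a DNA counterstain. Use low-binding tubes and BSA in washes, since cell loss is your main hazard.
4. Aim for 10,000 single cells in each of three independent experiments. Compare EdU intensity within S phase and cell cycle distribution, with aphidicolin as a positive control.

Check MGMT status first, because expressing lines may barely respond unless you add about 10 to 20 µM O6-benzylguanine.

Choose fiber spreads if you need to claim that individual forks slow, as EdU measures only total synthesis. They need just a few thousand cells per slide, so they make an affordable follow-up at your best dose and time. Combing usually needs more cells and money, and is mainly worthwhile for origin spacing.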